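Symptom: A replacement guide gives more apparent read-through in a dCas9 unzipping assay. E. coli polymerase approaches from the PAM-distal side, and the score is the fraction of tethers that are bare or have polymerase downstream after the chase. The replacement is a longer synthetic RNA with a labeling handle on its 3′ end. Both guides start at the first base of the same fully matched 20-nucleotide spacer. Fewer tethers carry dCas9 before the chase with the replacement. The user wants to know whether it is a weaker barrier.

Correct for starting occupancy before comparing the guides. A tether that never carried dCas9 lets polymerase through without a collision, so poorer loading inflates the raw score.

Extra guide sequence does raise a separate concern when it dangles from the 5′ end. Polymerase arriving from this side displaces the guide from that end, and an unpaired tail probably helps peeling begin. Here both 5′ ends are fully paired and identical, and the handle is at the 3′ end. There is no 5′ tail to trim, so the ordinary correction is the right response.

1. Run both guides with the same chase time and GreB concentration. Stall polymerase, bind dCas9, wash, chase, quench and unzip.

2. In each chamber, record the initial fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N).

3. Separately measure the probability of spontaneous loss for polymerase (r) and for dCas9 with each guide (d).

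4. After chasing, record the fraction with polymerase over 60 base pairs upstream of the target (U) and the fraction bare or with polymerase downstream (F). Score eviction followed by stalling as removal without read-through.

5. Calculate c = 1 − U/[(A + B)(1 − r)] and q = c(1 − r) + r. Read-through is then (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)].

6. Replicate across chambers. At 80% power and two-sided 5% significance, allow about 100 collisions per guide to distinguish 40% from 60%, or about 390 to distinguish 40% from 50%.

7. Confirm that PAM-proximal read-through stays near zero and that bulk run-off agrees.

If the corrected values match within useful precision, the difference came from loading or spontaneous loss. Check the replacement's concentration and integrity, improve complex assembly and keep using it. If a gap remains, report it as a measured difference between the guides.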